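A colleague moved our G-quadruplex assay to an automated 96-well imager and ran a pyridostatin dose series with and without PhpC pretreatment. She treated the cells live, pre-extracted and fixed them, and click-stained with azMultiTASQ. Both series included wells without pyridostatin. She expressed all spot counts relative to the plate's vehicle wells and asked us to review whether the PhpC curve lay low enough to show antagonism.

Curve height can mislead because PhpC alone may add foci with this stain, whichever instrument counts them. Support for this is limited, so compare her two zero-dose groups.

She should divide each series by its own zero-dose mean, keeping nucleus and cytoplasm apart. At a low dose that clearly induces foci, she should divide the fold rise with PhpC by that without, then test the quotient's logarithm across independent runs. A quotient below one supports antagonism, as long as the absolute gain also shrinks and the imager still resolves crowded spots.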